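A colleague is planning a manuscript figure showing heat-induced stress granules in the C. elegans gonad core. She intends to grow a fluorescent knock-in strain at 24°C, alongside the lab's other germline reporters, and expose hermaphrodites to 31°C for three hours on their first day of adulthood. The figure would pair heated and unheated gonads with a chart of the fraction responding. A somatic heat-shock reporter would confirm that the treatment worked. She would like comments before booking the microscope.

Grow all the worms for this figure at 20°C from hatching. With that history, about nine in ten should show large core granules after the planned shock. Rearing at 24°C cuts that to under one in ten, leaving mostly cores with small granules or none, so both the images and the chart would miss the response she wants to show.

Her positive control would give no warning. Somatic hsp-16.2 induction stays normal in warm-reared worms, which suggests that they still sense heat and that the change lies in the core. Granules in oocytes would be no assurance either, as these can still form.

She should confirm that the knock-in is visible at 20°C, then heat the adults on sealed, seeded plates in a water bath while controls stay at 20°C. For the chart, she can class cores as having large, small or no granules and tally oocytes separately. Granules disperse within about four hours of recovery, so she should start fresh cultures at 20°C and book the microscope for the moment heating ends.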